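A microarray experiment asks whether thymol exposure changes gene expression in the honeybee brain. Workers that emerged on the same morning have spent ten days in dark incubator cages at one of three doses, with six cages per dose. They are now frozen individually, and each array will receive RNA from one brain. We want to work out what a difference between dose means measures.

Classify bees by cuticular hydrocarbons, supported by hypopharyngeal gland size and weights, before choosing brains. By day 8, caged agemates split into nurse-like and forager-like states. If a fraction p is forager-like, shifting a gene by d, its mean equals baseline + treatment effect + p × d. Two doses therefore differ by their true contrast plus (p₁ − p₂) × d. Because p varies among cages and hundreds of genes track state, that extra term can dominate. Balancing states cancels it. If thymol itself changes p, select randomly and report adjusted and unadjusted results.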